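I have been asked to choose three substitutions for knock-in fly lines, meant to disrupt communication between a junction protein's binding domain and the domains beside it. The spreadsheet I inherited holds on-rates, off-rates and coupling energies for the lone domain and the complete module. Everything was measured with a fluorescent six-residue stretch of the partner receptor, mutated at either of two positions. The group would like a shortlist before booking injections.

I will recommend remeasuring the candidates with a longer stretch of native receptor before we commit to flies. Simply ranking the spreadsheet could spend months on couplings that exist only with this labeled fragment. Extension might erase them and make the constructs resemble each other. Neither the two agreeing positions nor a matching affinity would reassure me.

So I need both constructs, both lengths and the same mutations, including some near-zero sites. I will take each Kd as koff/kon within one conformation. My coupling will be RT ln[(Kp × Kl)/(Kw × Kpl)], with the single mutants on top and wild type and double mutant below, making extra weakening negative.

Then I will subtract lone-domain from module values, replicate cycles and propagate errors. A site makes my shortlist if its difference persists at both lengths and clears roughly 0.2–0.3 kcal/mol. That may leave fewer than three.

There is too little precedent to predict which will survive. Nor can I call the dropouts artifacts, and separating length from dye placement would take unlabeled competition at both lengths.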